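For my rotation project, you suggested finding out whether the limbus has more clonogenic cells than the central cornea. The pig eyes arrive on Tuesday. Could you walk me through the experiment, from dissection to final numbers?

Compare colony-forming efficiency using at least three unscalded eyes from different pigs.

1. On Monday, plate mitomycin-treated 3T3 feeders in six-well plates at 24,000 cells/cm².
2. Disinfect eyes in 2% povidone-iodine for two minutes and rinse. Cut a central 6 mm button and a 2 mm limbal ring, trimming conjunctiva and using separate instruments.
3. Incubate in 2.4 U/mL dispase overnight at 4°C.
4. Peel the epithelium, trypsinise for 10 minutes, quench, strain and count live cells.
5. Seed 500 and 2,000 cells per well in triplicate in Green's medium, including feeder-only wells. Feed every two to three days.
6. Around day 12, before colonies merge, fix and stain with crystal violet.
7. Divide colonies of at least 50 cells by cells seeded, and compare regions paired by pig.

Record colony size too, because pig central cornea can also be clonogenic.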